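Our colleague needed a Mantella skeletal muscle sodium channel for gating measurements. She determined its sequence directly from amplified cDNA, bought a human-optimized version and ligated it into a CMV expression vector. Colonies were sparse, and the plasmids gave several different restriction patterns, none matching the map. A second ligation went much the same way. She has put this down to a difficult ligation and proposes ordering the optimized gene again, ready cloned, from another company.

Have the gene resynthesized to share as little nucleotide sequence as practical with the frog original, keeping every amino acid. Varied, incorrect digests from independent clones suggest rearrangement in bacteria, which she can confirm by sequencing a few. Conventional optimization does not reliably cure this in frog NaV1.4, and another company's expression algorithm may preserve the same troublesome features.

She should pick the most distant synonymous codon at every position, settling ties against the purchased version. After editing out new repeats, promoter-like motifs, extreme GC content and rare-codon runs, she should verify the translation and favor the design with the lowest identity (matching bases divided by coding length). The supplier must leave automatic optimization off.

Meanwhile, screening more colonies at 30 °C in a strain for unstable DNA is cheap, although it may not suffice.

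Experience with this recoding is narrow, and the divergence required is unknown. I would accept the construct once it survives regrowth, each transfection batch passes digestion and complete sequencing, and its currents exceed those of mock controls.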